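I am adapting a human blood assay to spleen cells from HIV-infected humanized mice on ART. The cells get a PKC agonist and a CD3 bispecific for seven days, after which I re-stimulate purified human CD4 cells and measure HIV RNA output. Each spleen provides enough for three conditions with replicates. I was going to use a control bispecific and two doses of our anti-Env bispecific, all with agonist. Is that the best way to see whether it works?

Trade one dose for a vehicle condition in every mouse. The agonist may reduce RNA output at re-stimulation all by itself, masking anything your bispecific does. With agonist in every well, you could not tell that apart from a failed molecule.

Ideally you would run vehicle (V), agonist only (A), agonist with control (C) and agonist with active bispecific (T), and read the agonist's effect from A/V. With room for three, omit A and use C/V. That assumes the control is inert, so include A whenever a spleen allows and see whether C/A is close to one. Re-stimulate the same viable cell number everywhere, including V.

Set a threshold from replicate variation before opening the T data, and flag mice whose C/V falls below it. Provided C is well within the quantifiable range, estimate the reduction as 100 × (1 − T/C). Show all mice, pooled and grouped, treating flagged nulls as unresolved.

Because C enters both ratios, noise can exaggerate the contrast between groups. The supporting human evidence is also scant, so your vehicle wells are the test of whether this occurs in mice.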